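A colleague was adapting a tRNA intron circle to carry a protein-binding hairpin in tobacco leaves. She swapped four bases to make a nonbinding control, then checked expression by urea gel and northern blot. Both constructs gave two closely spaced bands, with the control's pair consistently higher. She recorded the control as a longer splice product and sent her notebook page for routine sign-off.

Sequence the junctions of both constructs before calling either product longer. Recover RNA from each band, reverse transcribe it, amplify with outward-facing primers, and compare the reads with the corresponding precursor for gained exon or lost intron bases.

The blot cannot settle length because circles may remain structured in urea. A few swapped bases can retard a circle, and two bands can share one junction. The entry should currently read "slower migration, cause undetermined." Should the junctions prove identical, conformation and modification are the leading candidates, although neither would have been demonstrated.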